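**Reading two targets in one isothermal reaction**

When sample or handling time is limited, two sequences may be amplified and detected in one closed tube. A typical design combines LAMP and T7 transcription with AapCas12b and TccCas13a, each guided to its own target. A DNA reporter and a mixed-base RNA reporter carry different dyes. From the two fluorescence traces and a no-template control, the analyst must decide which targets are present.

A hasty reading may report two targets where only one exists, because activated AapCas12b can also cleave mixed-base RNA. Blanks leave it inactive and conceal the error. Since findings vary among laboratories, first run the complete mixture with abundant Cas12b target alone. If the RNA channel remains at baseline, retain the design. Otherwise, assign the second target to HheCas13a with poly(U), which AapCas12b spares, after confirming a usable one-pot signal. Reserve TccCas13a in that case for an internal control, and only where the Cas12b target itself establishes sample validity.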